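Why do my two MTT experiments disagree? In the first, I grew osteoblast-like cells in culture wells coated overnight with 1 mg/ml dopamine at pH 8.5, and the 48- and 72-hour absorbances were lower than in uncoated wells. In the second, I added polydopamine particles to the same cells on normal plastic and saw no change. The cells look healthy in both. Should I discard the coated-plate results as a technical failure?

Keep both results, and measure how many cells the coated wells contain. The experiments need not agree, because polydopamine can slow division when cells grow on it even though free particles do nothing. It also strengthens attachment, so you probably missed an initial period of about 12 hours when the coated wells were ahead. Ordinary plastic then overtakes them over the next one to three days.

Reseed at up to 4,000 cells per well in a 96-well plate and read at 8, 24, 48 and 72 hours, each against its own uncoated control. Quantify DNA in duplicate plates to estimate cell number, then work out (absorbance − blank) / cell number. If that value is unchanged while total absorbance is lower, you have fewer cells with normal metabolism. Use EdU to establish whether they divide less often, since the absorbance cannot distinguish this from cell loss.

Published experience is inconsistent, so verify the explanation in your line. Also incubate MTT and formazan separately on coatings without cells, and confirm the trend with an ATP assay.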